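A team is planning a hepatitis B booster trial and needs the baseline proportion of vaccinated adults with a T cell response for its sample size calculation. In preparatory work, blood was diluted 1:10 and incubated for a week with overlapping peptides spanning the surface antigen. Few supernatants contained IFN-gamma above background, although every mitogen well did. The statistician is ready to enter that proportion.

Question 1. Should the statistician use it?

Not yet. Peptides probably degrade during long whole blood cultures, hiding real responders and distorting the sample size. Mitogen cannot expose this.

Question 2. How should the team obtain the baseline?

They should repeat the cultures with 5 µg/mL low-endotoxin recombinant surface antigen, subtract background, and set thresholds using unexposed donors. Peptides belong in overnight or isolated-cell assays.

Question 3. Is the explanation certain?

No, findings are preliminary and differ among laboratories. The team should compare both formats overnight and at seven days in known responders. Peptides succeeding only overnight would suggest an artifact.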